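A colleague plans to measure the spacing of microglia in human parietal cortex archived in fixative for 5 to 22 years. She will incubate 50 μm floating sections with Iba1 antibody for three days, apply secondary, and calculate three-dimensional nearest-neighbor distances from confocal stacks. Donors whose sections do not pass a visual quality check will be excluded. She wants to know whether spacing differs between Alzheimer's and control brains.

The exclusion rule is the part I would change. With some antibodies, long-stored human cortex stains faintly or just at its outer faces after three days, yet labels better after further primary incubations. She could be excluding perfectly usable donors. Her quality check should also reach the middle of each stack, since any cells missed there would make their neighbors seem farther apart.

Her Iba1 antibody may well be fine after one round. If it is weak or fades inward, she should run adjacent sections through one round and three rounds, with a third section receiving no primary. A round lasts 72 hours at 4 °C and uses a fresh batch of antibody at her normal dilution. Washes and secondary follow the final round. She should then view superficial and central planes using one set of acquisition settings.

If microglia are better defined against the background after three rounds, she should retain those donors and accept the six additional days. If not, she should try antigen retrieval or another Iba1 antibody before excluding anyone.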